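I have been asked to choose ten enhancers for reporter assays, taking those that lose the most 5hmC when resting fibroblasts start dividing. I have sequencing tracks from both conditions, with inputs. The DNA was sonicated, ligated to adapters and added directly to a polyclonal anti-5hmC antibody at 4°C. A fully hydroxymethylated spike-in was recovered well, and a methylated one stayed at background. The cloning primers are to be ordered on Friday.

Before ranking anything, I need to know what a smaller peak means. This DNA met the antibody as duplex, where each hmC in a CpG faces C, mC or another hmC. A polyclonal can capture the last two pairings and nearly miss hmC/C, even with plenty of antibody. Replication puts unmodified C opposite old hmC, so some of my apparent losses could be changes of partner. The spike-ins do not settle this, because an antibody with that preference would pass both checks.

This behaviour is known from only one polyclonal on short probes, so I will check our lot. I need matched single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmc, mC/mC and C/C. I will titrate the antibody, run cold native gels and calculate shifted/(shifted + free). The deciding comparison is hmC/C against hmC/mC, since each holds exactly one hmC.

If those differ, the primers must wait. I will repeat the immunoprecipitation on denatured DNA with an IgG control and rank from that. I lose the pairing information, but the shortlist only requires hmC levels.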